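A cytometrist would naturally assume that Accutase, sold as a gentle detachment reagent, leaves a cell's surface as it was. Yet long, warm digestion of firmly attached macrophages lowers staining for the marker CD11b, probably because the enzymes cut it. The cells are recovered, but their marker reads low.

The general point is that a step chosen to break one attachment may break others. Exposed or weakly held components are then undercounted, even when the object carrying them survives.

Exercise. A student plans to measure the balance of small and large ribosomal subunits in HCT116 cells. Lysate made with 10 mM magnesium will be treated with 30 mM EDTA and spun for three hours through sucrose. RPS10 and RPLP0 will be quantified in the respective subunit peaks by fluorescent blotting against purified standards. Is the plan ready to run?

Solution. EDTA frees the subunits much as Accutase frees the cells, and the two proteins are counted much as CD11b is. The chemistry differs, since EDTA cuts nothing, but removing magnesium relaxes rRNA and lets proteins go. Both subunits would be undercounted, and standards cannot correct for protein that has left the peak.

The losses are also unequal, which no analogy could predict. Qualitative evidence from one human line shows RPS10 essentially absent from the small subunit at this dose, whereas RPLP0 only partly leaves the large one. The student would report a false shortage of small subunits.

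The plan therefore needs revision, and a briefer treatment cannot be assumed to help. Locate and quantify the subunits by 18S and 28S rRNA, allowing for their different lengths. Run an untreated sample alongside, and keep every fraction. Expect RPS10 near the top after EDTA, and count subunits by a protein only after showing that it stays with its rRNA.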